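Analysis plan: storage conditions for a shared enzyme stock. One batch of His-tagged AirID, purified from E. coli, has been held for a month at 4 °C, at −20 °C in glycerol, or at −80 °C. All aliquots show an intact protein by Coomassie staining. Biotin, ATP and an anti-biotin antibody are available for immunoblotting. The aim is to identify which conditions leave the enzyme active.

Score activity by labelling of a separate acceptor protein. Incubate equal amounts of each aliquot with biotin, ATP and unbiotinylated AviTag–MBP, sample over time, and compare anti-biotin signal at the substrate's size after subtracting a no-enzyme control. Verify enzyme loading with anti-His.

The enzyme's own band will not be scored. Unlike BioID and TurboID, unfused AirID is expected to show no detectable self-biotinylation even when active, so good and spoiled aliquots would look alike. Acceptor labelling establishes catalysis only. Proximity labelling requires a separate test with a bait fusion and a known partner.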